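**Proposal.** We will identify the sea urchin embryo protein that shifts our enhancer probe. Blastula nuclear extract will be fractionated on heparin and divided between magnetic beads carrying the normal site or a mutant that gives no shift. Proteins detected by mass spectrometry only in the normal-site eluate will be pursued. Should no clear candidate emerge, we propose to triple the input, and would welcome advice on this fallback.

**Review.** My concern is that identity is being inferred from what stays on a solid. Supports present a great many low-affinity contacts, which together can rival a specific site. RNA researchers meet a similar pattern with membranes meant to keep only protein-linked RNA: some keep free RNA too, though nobody knows how.

I suspect that your beads will gather so many incidental proteins that none stands out, while the mutant beads pick up enough real factor for your filter to delete it. Tripling the input would supply more of both.

A better fallback is to bind twice, in opposite orders. Expose half the fraction to mutant beads for about an hour in the cold, then transfer its supernatant to fresh normal-site beads. Take the other half through normal-site beads and then fresh mutant beads, with DNA loading matched throughout. The first round removes sticky proteins from both halves and the factor from the control.

As the precedent is a single fly factor, include gel shifts of the first supernatants. The mutant beads should leave the activity in solution, or the method is unsuitable. The normal-site beads should remove most of it. Then compare the second-round eluates, ranking by spectral counts and distinct peptides.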